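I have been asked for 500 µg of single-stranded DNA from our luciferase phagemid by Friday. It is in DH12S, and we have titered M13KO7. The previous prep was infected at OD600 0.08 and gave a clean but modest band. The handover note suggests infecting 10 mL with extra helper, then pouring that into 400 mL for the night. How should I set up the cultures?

What I need is many cells present at infection, because with this pair their number sets the yield. Infecting at 0.08 probably cost us several-fold, extra helper cannot help already infected cells, and diluting afterward could leave me nothing. I will grow two 200 mL cultures to OD600 0.6, give each about 3 × 10¹¹ pfu (three per cell), add kanamycin two hours later, and shake overnight undiluted. Other labs' results are mixed, so I will also compare small early-infected and diluted cultures against these, running digested particles on a gel.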